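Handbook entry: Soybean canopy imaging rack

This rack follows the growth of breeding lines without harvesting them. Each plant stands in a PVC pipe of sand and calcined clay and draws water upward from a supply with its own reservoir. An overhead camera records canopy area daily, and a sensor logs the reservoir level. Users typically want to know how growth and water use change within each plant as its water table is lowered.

Every canopy curve arises from a plant responding to its container and medium as well as its water supply. Soybean in bare PVC can be stunted and shallow-rooted even when well watered, and a camera cannot distinguish that from low vigor. The first two steps therefore matter most.

1. Fit every rooting pipe with a polyethylene sleeve, although no roots will be extracted. Include the borders, because small borders cast less shade. The evidence is from one system and the cause is unknown, so anyone wishing to omit sleeves should first compare shoot mass and rooting depth in replicated pipes with and without them.
2. Grow plants to maturity in each clay product before adopting it. Good wicking does not rule out leaf necrosis or early death.
3. Blend 60% granitic sand with 40% clay by volume. Pack a capped base pipe, 10 cm wide and 40–60 cm tall, over 5 cm of gravel at the inlet. Attach a reservoir-fed float valve to hold the water level and a sight tube to show it.
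4. Add 36-µm nylon mesh and couple on the 50-cm rooting pipe. Fill while tapping, keeping the sleeve bottom open so water can cross into the mix.
5. Set the water 2 cm below the mesh, saturate from above, and drain for about four days, until moisture stabilizes.
6. Sow, cap until emergence, and add 1 cm of gravel to limit evaporation.
7. Lower the water table after establishment, choosing levels from a plot of moisture against height above it.
8. Multiply the reservoir's fall by its cross-sectional area to obtain water use. Omit about four days after each change while the column settles. Confirm steady moisture profiles and negligible loss once shoots are cleared.
9. Inspect rooting depth in a few controls. If they are stunted, examine the sleeve and clay, then surface moisture. A dry top may call for a shorter column.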